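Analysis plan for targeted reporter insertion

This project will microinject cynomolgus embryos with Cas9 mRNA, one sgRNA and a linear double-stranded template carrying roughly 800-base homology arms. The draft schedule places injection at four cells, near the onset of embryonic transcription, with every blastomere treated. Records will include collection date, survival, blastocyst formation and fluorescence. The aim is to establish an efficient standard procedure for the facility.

The 4-cell timing assumes that knock-in improves near genome activation, an expectation borrowed from mice. In cynomolgus embryos, efficiency instead drops sharply after first cleavage and is lower again at four cells. Zygotes will therefore be the reference group.

Pronuclear checks will begin about six hours after sperm injection. Embryos showing two pronuclei will receive 1–3 pl containing Cas9 mRNA, template and CasRx mRNA, each at 100 ng/µl, plus sgRNA at 50 ng/µl. Siblings will be allocated to control guides or to three or four POLQ guides, at 50 ng/µl per guide, to test whether reducing microhomology-mediated end joining adds yield.

The primary outcome will be fluorescent blastocysts divided by embryos injected, so that toxicity counts against a treatment. Differences will be calculated within each of at least three collections. Quantitative RT-PCR will verify knockdown, and sequencing of both junctions will verify insertion.

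Because the stage effect is poorly characterized across loci, a later arm may be included. It will become standard only if it outperforms concurrent zygotes.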